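At a glance, I'd have said that a liver staining for the enzyme that activates carbon tetrachloride must be vulnerable to it. But mice lacking Wnt secretion from their blood vessels retain some stained cells and can show no detectable injury after a dose. Possibly those cells activate too little.

My other reading concerns small helical proteins carrying grafted binding motifs. They can be well folded and resist heat while barely binding their target, perhaps because the helices hold the motif wrongly. In each case, a true observation is stretched to cover a function it never tested.

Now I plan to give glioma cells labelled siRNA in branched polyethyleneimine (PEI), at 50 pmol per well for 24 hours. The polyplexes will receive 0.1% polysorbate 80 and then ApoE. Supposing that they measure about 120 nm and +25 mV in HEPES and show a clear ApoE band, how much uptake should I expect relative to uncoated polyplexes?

I'm being asked to forecast performance from composition and shape, which can survive a failure further along. The ApoE band resembles the enzyme stain, and the neat particle resembles the folded protein. Neither reports on cell entry, so predicting an improvement would be optimistic.

The analogies can't give me a number. That comes from knowing that polysorbate precoating, useful on solid nanoparticles, drops these polyplexes to about the uptake of free siRNA, although they bind more ApoE. I should expect to lose over 90%, possibly because they come apart in medium.

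So I'll skip the surfactant, add ApoE straight to the polyplexes at 12.5 µg/mL for an hour, and measure uptake after trypan blue quenching. I expect around 15% over uncoated PEI. For a gain nearer 70%, I'd try a strongly hydrophobic polymer.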